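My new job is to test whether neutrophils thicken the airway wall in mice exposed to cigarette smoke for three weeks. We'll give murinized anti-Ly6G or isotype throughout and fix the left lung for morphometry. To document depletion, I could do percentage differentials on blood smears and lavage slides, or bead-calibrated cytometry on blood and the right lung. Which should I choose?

I'll be deleting one kind of inflammatory cell and measuring something that several kinds can cause. If another kind builds up at the same time, the groups differ twice over, and proving that my target has vanished won't tell me which difference mattered.

In phorbol-inflamed mice, this antibody can wipe out neutrophils while boosting blood and skin monocytes. With the cause unknown, I can only suspect the same in lung. If it happens, monocytes might keep the walls thick and I'd wrongly clear the neutrophils. Differentials wouldn't settle it: removing half the cells doubles every remaining percentage without a single new arrival.

So I'll choose cytometry, because I need to see real gains as well as losses. I'll count neutrophils and monocytes, without relying on Ly6G, per microliter at baseline, a day after each dose and before the next, then per right lung. Closely matched monocyte counts in smoke-exposed depleted and control mice would dispose of the suspicion. A rise means repeating, probably with rat 1A8 and its own isotype, and verifying both neutrophil loss and steady monocytes. If that weaker antibody fades over three weeks, I'll try genetic neutropenia with the same counts.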